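A membrane biologist would naturally assume that mutating a lipid-binding pocket tests lipid binding. Change two residues in the scaffold TKS5, watch it leave endosomes, and lipids seem essential. Separate the substitutions, though, and the one that abolishes lipid binding barely matters. The other breaks a protein association that recruitment really needs.

So a loss you planned can bring along one you didn't, and the readout won't tell you which it reflects.

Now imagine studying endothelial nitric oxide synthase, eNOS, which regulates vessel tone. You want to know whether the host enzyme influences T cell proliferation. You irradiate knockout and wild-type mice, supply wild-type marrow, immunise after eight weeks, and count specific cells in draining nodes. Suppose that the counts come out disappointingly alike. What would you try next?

Think of that host as your double mutant. It may have changed both how cells divide and how many reach the node. With the related enzyme iNOS, modest evidence shows that irradiated knockouts can fail to trap lymphocytes, although intact knockouts manage it, and the apparent effect on expansion can reverse. For eNOS we can only suspect this, but fewer precursors, each dividing more, could look like no effect.

You can't split this mouse into two substitutions, so measure the second function directly. Repeat with unimmunised controls for each chimera, and matching unirradiated groups. Divide immunised by unimmunised node cellularity within each. If swelling is comparable, go on to compare specific counts. If only knockout chimeras stay near one, call the question unresolved and consider conditional deletion without irradiation.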